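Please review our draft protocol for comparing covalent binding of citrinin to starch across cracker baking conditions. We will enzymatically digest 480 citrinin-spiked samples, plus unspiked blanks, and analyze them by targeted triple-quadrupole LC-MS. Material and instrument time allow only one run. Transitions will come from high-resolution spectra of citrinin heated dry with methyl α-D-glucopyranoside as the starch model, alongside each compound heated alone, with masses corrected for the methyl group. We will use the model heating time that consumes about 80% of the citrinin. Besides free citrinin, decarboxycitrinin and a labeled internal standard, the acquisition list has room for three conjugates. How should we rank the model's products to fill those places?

My first thought is to rank by peak area, after discarding anything that also appears when either compound is heated alone. Those controls remove ordinary degradation products, and the unspiked blanks cover cracker interferences. Taking the model to 80% conversion could favor late products over those from mild baking, but it is a reasonable compromise for finding candidates.

The triple quadrupole, though, will register only molecules with the precursor and fragment masses I specify. An empty channel could mean that no citrinin bound, or that it bound and left the digest at another mass. Correcting for the methyl group predicts a conjugate carrying exactly one glucose, so I am assuming that digestion trims every modified site down to a single sugar.

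I doubt that it does. Amylase and amyloglucosidase must fit several neighboring glucose residues into their active sites, and a bulky substituent should hinder cleavage nearby, as substituents do in chemically modified starches. The conjugates could well retain two, three or more glucoses, each adding 162 Da. The monomeric model cannot tell me which length dominates, or whether the linkage survives digestion. Its three strongest products could all be nearly absent from the samples.

Could I recover the answer from missing free citrinin? That loss also includes unmonitored degradation, even with decarboxycitrinin measured. The internal standard would look normal throughout, and a single targeted run leaves no spectra to search afterward. Simply assigning the slots to one, two and three glucoses would mean guessing both the chemistry and the chain length.

I would therefore add a small digest of citrinin heated with real starch to the high-resolution session, using the intended enzyme protocol. I would search it for the model's conjugates and their glucose homologues, then fill the three places by their signal and fragment specificity in that digest. Ranking on the model alone carries a serious risk of spending all 480 samples on masses the digestion barely produces.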